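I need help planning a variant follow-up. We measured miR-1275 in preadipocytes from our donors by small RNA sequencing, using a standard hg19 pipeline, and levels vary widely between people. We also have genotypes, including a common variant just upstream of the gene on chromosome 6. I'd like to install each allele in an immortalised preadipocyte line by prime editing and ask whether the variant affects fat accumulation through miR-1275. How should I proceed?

Find out first whether that gene supplies the miR-1275 in preadipocytes, because your proposed mechanism depends on it. The pipeline credited chromosome 6 using a genome missing most ribosomal DNA (rDNA), and transcribed rDNA contains the same short sequence. Your donor differences could reflect either source. Groups have reached different conclusions here, so settle it in your cells.

Start at the computer. Run the mature sequence against a telomere-to-telomere genome to get a shortlist, avoiding the hairpin because its flanks favour the existing annotation. Reprocess the donor reads with multimapping permitted and rDNA removal turned off. For counting, combine the chromosome 6 locus, housekeeping controls and a single entire rDNA unit, roughly 45 kilobases with its intergenic spacer. Reads containing only shared sequence remain ambiguous.

Next, ask which sites are transcribed. Use strand-specific PRO-cap starts and PRO-seq 3′ ends to find matching boundaries, relying on reads that extend into distinguishing sequence. Any match in the transcribed spacer will be obscured by ribosomal precursor, and needs NET-seq made with α-amanitin and rRNA depletion. There, look for consistent peaks near 50 nucleotides wide over predicted hairpins. Corroborate the boundaries in one other cell type.

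Then do the experiment that decides the project, since transcription cannot show where mature molecules come from. Delete the annotated hairpin, sequence the clones, and quantify mature miR-1275 relative to unedited cells. Include a synthetic RNA mixture lacking it as the blank. Knocking down Dicer or Microprocessor will not answer the question, because RNAs matching rDNA often withstand that.

The fraction remaining estimates mature output from other sources divided by the total. Do not infer it from donors' rDNA copy numbers, since many copies are inactive.

The signal may well vanish, in which case go ahead with prime editing. If most remains, a variant that weakens this gene has little room to lower total miR-1275, and you should reconsider the mechanism.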